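Dear student,

A group can stand out on a measure merely by having more of something else that the measure picks up.

Genes linked to disease seem to occupy special positions in protein networks. Part of that distinction belongs to the cellular jobs they do, and it usually shrinks when the comparison genes do the same jobs.

In calcium imaging, estimates of how far activity carries forward can climb with the number of neurons recorded. Animals with identical dynamics may thus look different. Each comparison mixes two differences, which brings me to your project.

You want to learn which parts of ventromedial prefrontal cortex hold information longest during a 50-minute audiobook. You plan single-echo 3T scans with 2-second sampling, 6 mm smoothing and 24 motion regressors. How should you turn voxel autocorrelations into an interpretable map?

Your voxels also differ in a second respect that can enter the score. Where the others had gene function or neuron count, you have temporal signal-to-noise ratio (tSNR), which falls toward the sinuses. Whereas sparse sampling lowers the calcium estimate, poor signal here can go with longer decay, probably through slow artifacts. You might credit the noisiest tissue with following the story longest.

Findings vary among labs, so plot decay time against tSNR yourself. Use the time when a fitted autocorrelation reaches 0.1, and calculate tSNR as the original mean over the temporal standard deviation. Regress out tSNR, repeat on independently acquired scans, and interpret only the residual pattern that both datasets show.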